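Could looking for something make it disappear?

Paired pipette recordings in rat brain slices can find far fewer neuronal connections than imaging does. Nucleotides leaking from the approaching pipettes possibly suppress transmission, although the recordings look excellent. Whenever a detector acts on its subject, a negative result may be of its own making.

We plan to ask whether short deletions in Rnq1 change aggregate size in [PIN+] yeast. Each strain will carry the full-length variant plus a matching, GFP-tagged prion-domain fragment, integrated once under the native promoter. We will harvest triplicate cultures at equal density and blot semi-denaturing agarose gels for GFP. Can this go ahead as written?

This detector also contacts its subject in every sample, and could change it before measurement. The fragment stands where the pipette did, and a missing size shift could mislead like a missing connection, wrongly clearing a deletion.

That is untested here, but in yeast Sup35 a tagged fragment can abolish a deletion's size effect despite single-copy expression, the native promoter and a matching mutation. Amend the plan as follows.

1. Compare fragment-free wild type and mutants at matched protein levels, using an Rnq1 antibody. Base conclusions on these strains.
2. If a tag is necessary, attach it to each full-length variant.
3. Run tagged and untagged pairs together, keeping the tag only if the difference retains its direction and rough size.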